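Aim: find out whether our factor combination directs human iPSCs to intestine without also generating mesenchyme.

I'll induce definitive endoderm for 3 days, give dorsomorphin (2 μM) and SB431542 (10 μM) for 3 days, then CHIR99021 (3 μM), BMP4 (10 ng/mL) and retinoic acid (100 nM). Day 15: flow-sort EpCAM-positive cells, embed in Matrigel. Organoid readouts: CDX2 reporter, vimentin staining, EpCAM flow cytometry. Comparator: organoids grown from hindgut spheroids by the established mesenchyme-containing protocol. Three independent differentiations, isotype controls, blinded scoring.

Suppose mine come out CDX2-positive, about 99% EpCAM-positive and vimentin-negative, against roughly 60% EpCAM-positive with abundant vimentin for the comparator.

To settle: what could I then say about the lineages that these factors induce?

I'm borrowing my readout from hindgut spheroids, so I should ask why it works there. Those spheroids go into Matrigel whole, carrying both the epithelium and the mesenchyme that arose beside it. Their later composition tells me something about the differentiation because nobody selected a lineage along the way.

My cells lack that property. On day 15 I keep only EpCAM-positive cells, and mesenchyme is largely EpCAM-negative. Whether my factors produced no mesenchyme or half a dish of it, a good sort would deliver nearly pure epithelium to the Matrigel. That alone could explain the whole gap between 99% and 60%, along with the missing vimentin. The comparator might look much the same if I sorted it too.

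Could mesenchyme reappear afterwards and reveal itself? A few contaminating cells might expand, but I have no reason to expect committed epithelium to rebuild the discarded population. Its absence mostly tells me that the sort worked and the cells stayed epithelial.

I could therefore say that these factors yield cells able to form CDX2-positive epithelial organoids, consistent with intestinal identity, which grow without detectable mesenchyme after sorting. I couldn't say that the factors induce intestine without also generating mesenchyme. For that, I need to analyse the entire day-15 culture before sorting, count the EpCAM-negative fraction and identify it with markers such as PDGFRα, vimentin and FOXF1, alongside the comparator at a matched stage. Embedding sorted and unsorted cells from both protocols would then separate the effect of the factors from that of the sort.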